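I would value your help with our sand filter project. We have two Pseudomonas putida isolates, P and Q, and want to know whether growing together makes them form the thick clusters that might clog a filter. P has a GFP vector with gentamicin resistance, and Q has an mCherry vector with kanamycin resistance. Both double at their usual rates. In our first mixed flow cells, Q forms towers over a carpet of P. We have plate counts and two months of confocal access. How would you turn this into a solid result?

Spend the first part of that time finding out whether the towers belong to Q or to Q with that vector. At present, isolate, protein and resistance marker all change together.

An mCherry construct can turn one clinical Streptococcus mutans isolate from a lawn into aggregates while another keeps its usual form. The evidence is slight, and it does not separate the protein from the marker, so you need to test your own combinations. Doubling times, plate counts and biomass stains cannot do this, because none records where the cells sit.

1. Complete the set by building P-mCherry and Q-GFP. A vector that is harmless in P still needs testing in Q.

2. Run the four tagged strains and the two parents in separate channels, under identical conditions, in at least three independent experiments.

3. Stain every channel with the same far-red counterstain and acquire stacks at five or more sites. Use that shared signal to compare carpet or tower form, coverage, aggregate size and thickness.

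4. Drop any tagged strain that repeatedly differs from its parent by more than replicates differ from each other. This decision matters most. If the green and red versions disagree, the parent settles it, since GFP can be at fault too.

5. Choose the pair from what remains. If only Q-mCherry fails, use P-mCherry with Q-GFP, and leave your existing mixed stacks out of all averages. If everything passes, run both reciprocal mixtures and confirm that Q makes towers in either color. If no pair survives, change the reporter or vector.

6. Grow the chosen strains alone and mixed 1:1 at equal total inoculum. Measure each one's height, volume per area and overlap, checking side views alongside projections.

You can attribute thicker clusters to the partnership when a strain that passed forms them in the mixture beyond what that same tagged strain forms alone.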